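# Keeping CGRP in iPSC-derived trigeminal neurons

In human iPSC-derived trigeminal placode cultures, CGRP expression largely disappears soon after the placodes are picked away from the surrounding flat cells. Picking for purity therefore gives you non-peptidergic neurons, even from a culture that expressed CGRP at day 15.

Sustained expression depends on keeping other cells with the placodes, and passaging alone does not cause the loss. The flat cells may instruct peptidergic fate, or they may just provide trophic or density-dependent support. Keeping them works either way. Rat astrocytes are only a partial substitute: they restore CGRP expression and basal release, but not release evoked by inflammatory soup.

Lift the whole day 15 culture with Accutase and replate it on Matrigel at 200,000 cells/cm². Mature it to at least day 55 in medium containing N2, B27 without vitamin A, 20 ng/mL BDNF, 0.2 mM ascorbic acid and 2 µM forskolin. Most neurons keep CGRP, and inflammatory soup raises release about threefold. The cost is that the wells remain mixed. Unpassaged cultures also keep CGRP and evoked release, but they overgrow.

The density, enzyme and replating day are workable choices rather than established optima. Matrigel plus forskolin reduces apoptosis in picked placodes compared with polyornithine/laminin, but does not preserve their CGRP.

A workable readout is CGRP ELISA after 24 hours of soup or vehicle, with four hours of 80 mM KCl as a positive control. Match forskolin across conditions, because it stimulates release itself.

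The whole-culture method works across several healthy iPSC lines, but is established for only one placode induction protocol and one maturation medium, which has no added NGF. A different induction could produce different flat cells, and different growth factors could change the need for them. Do not assume that keeping non-neuronal cells will make a neural crest protocol peptidergic. In any culture, purification also removes whatever the neighboring cells supply, so recheck the phenotype afterward.

With a similar placode protocol, keep the surrounding cells by default. Before relying on sorting, antimitotics or picking, split one differentiation into whole and purified arms, matching dissociation, density, matrix and medium. Stain for CGRP and TUJ1 after one to two weeks, then compare soup-evoked release per neuron at day 55. If both arms keep CGRP and evoked release, purify as convenient. If neither does, check induction and the assay.

Picking is right when you want non-peptidergic trigeminal neurons or will analyze the progenitors immediately. Separating mature neurons at harvest for immediate fixation or flow cytometry is also fine. If you need neurons that release CGRP, replate everything and keep the culture mixed until harvest.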